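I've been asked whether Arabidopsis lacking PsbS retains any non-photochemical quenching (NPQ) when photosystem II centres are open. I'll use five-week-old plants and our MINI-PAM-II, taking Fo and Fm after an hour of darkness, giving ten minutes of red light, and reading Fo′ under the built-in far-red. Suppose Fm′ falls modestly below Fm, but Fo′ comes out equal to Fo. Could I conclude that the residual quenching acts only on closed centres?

That claim would rest on two readings being equal, although the instrument is running an extra lamp for one of them. Switching on one component can shift the output of another, and the shift gets credited to the sample. If the real change is small, it can be cancelled entirely.

My extra lamp is the far-red, which on this model can slightly brighten the measuring light. More excitation gives more fluorescence, so Fo′ would be inflated while Fo was untouched. In a weakly quenching mutant, a percent or two could erase the drop I'm looking for. I'd be proposing a mechanism to explain my electronics.

So equality tells me little until I've calibrated. I'll toggle far-red over an inert fluorescent standard at my working settings, take g = signal on / signal off, and check a non-fluorescent blank for additive offsets. A leaf won't do, because far-red changes its centre closure. I'll divide every far-red reading by g, subtract the photosystem I contribution from all readings, and calculate open-centre NPQ as (Fo/Fo′ − 1) × Fm/Fo.

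Then I'll cross-check with saturating pulses every 30 seconds through five minutes of recovery, recording F′ just before each and Fm′ during it. Using only points with centres reopened, I'll regress Fm/F′ − 1 on Fm/Fm′ − 1 for each leaf. The slope estimates the open-to-closed NPQ ratio, so if open centres really escape quenching, it should be near zero too.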